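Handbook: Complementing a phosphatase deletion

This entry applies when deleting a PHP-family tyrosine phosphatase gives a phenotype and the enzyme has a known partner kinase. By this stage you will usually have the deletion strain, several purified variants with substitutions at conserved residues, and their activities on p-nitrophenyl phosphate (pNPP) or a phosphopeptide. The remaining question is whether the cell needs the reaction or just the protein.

A PHP mutant lacking a metal-binding histidine can be inactive on both pNPP and peptides yet still dephosphorylate its partner kinase. Rescue by such a mutant can be mistaken for scaffolding.

1. Include an alanine substitution of the motif III catalytic arginine, because it is the better candidate for complete inactivity.
2. Incubate 5 µg of each variant with 5 µg of autophosphorylated kinase domain in 50 µl (pH 8, 1 mM manganese chloride) for two hours at 37°C. This step matters most, because it tests the reaction the cell uses.
3. Run wild-type, no-enzyme, and EDTA controls to show that phosphate loss needs enzyme and metal.
4. Immunoblot, and divide each phosphotyrosine-to-total-kinase ratio by the no-enzyme ratio. Only values staying near one indicate inactivity.
5. Complement with wild type and a validated mutant, checking abundance and folding, since damaged protein also fails to rescue.

Failed rescue suggests that catalysis is required. Rescue with the kinase still hyperphosphorylated supports a noncatalytic role. How often substrates disagree is unknown, so test every variant.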